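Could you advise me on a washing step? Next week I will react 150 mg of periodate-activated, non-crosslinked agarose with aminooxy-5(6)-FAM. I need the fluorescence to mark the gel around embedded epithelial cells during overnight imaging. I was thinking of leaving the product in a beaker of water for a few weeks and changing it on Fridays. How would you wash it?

I'd use solvents, because that soak can leave substantial unbound FAM even when the water looks clean.

Rinse with water, acetone and DMSO, then dissolve in 20 mL DMSO for 90 minutes. Precipitate and rinse with acetone, and soak overnight in 200 mL more. Rinse with water and acetone, then air-dry for two days, protected from light. This leaves no detectable mobile dye.

Confirm it by photobleaching spots in recast gel under your culture medium. Add cells once those spots stay dark and a free-dye control recovers.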